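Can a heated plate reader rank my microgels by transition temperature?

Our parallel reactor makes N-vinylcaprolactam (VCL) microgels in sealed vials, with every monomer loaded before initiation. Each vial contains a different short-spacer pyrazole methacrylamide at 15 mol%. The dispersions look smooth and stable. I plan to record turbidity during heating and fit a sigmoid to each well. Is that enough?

There may be no transition to fit. In batch, these fast-reacting monomers, with hydrophobic groups near the backbone, can leave VCL out altogether. At your loading, expect uniform, almost pure comonomer particles that ignore heating. Before fitting, determine composition by proton NMR on weighed, dialyzed, dried material with an internal standard, and compare sizes at 20 and 50 °C. If poly(VCL) signals and shrinkage are both absent, switch to long-spacer pyrazole methacrylates. Injecting your current monomers about three minutes after initiation also helps, although some enrichment persists.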